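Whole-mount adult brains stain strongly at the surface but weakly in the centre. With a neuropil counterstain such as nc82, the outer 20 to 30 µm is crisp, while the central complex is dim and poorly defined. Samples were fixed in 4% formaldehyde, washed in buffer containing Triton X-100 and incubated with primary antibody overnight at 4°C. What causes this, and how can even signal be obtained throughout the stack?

The likeliest cause is incomplete antibody penetration, because nc82 needs several days to reach the centre of an adult brain. Extend the incubations first:

1. Remove the tracheae and fix for 20 to 30 minutes at room temperature, since overfixation slows penetration.
2. Wash three times for 20 minutes in PBS with 0.5% Triton X-100, then block for an hour in 5% goat serum. Keep Triton in the antibody solutions too.
3. Incubate in nc82 supernatant at about 1:30 for four hours at room temperature, then two to three days at 4°C, rocking.
4. Wash thoroughly and give the secondary three days at 4°C.
5. Equilibrate overnight in Vectashield and mount with spacers.

The other likely contributor is optical loss from scattering and refractive index mismatch. To distinguish the two, examine a central optical section of an existing brain. A bright rim around a dim core indicates poor penetration, whereas uniform fading with distance from the coverslip indicates optics. For optical loss, use a glycerol or silicone objective with a glycerol-based mountant and increase laser power with depth.

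If the centre remains blurred, postfix, dehydrate through ethanol, clear in xylene and mount in DPX for oil immersion. This quenches native GFP and shrinks the tissue somewhat, so immunostain any reporter.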